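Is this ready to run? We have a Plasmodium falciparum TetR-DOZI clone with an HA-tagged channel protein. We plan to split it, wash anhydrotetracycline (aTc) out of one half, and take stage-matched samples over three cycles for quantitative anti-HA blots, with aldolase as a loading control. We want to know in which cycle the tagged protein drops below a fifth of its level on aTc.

Best answer: Your only reference is itself heavily manipulated, which is often a problem. A control that has already moved the way the treatment pushes makes the treatment look weak. In infected mice, for instance, a drug's solvent can ease the disease and leave the drug less to improve. Likewise, a TetR-DOZI line can grow well on aTc with defective transport, so claims about normal function need the unmodified parent.

But that misleads only when the control stands in for normal, and your threshold is defined by the clone's own level. Even if the clone starts with half the parent's protein, a fifth of that starting amount is still what you asked about.

So run it as written. Normalise each HA band to aldolase, divide the withdrawn sample by its partner on aTc, and take the first cycle below 0.2.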